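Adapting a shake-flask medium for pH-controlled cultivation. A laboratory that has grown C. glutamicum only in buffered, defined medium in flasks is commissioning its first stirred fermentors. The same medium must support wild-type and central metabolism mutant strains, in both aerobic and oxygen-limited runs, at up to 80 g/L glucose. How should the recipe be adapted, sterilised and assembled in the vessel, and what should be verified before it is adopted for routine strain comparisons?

Assuming the medium is CGXII, omit MOPS, control pH at 7.0 with ammonia, and retain 20 g/L ammonium sulfate and 5 g/L urea. Urea is often dropped in fermentors, but an oxygen-limited Δldh strain can then grow poorly, which is easily mistaken for a redox defect. Because 80 g/L glucose can yield 30 to 40 g/L dry biomass aerobically, start by doubling phosphate and trace metals and raising magnesium sulfate heptahydrate to 1 g/L.

1. Autoclave ammonium sulfate and phosphates in the vessel with antifoam, leaving room for additions.
2. Autoclave glucose, magnesium and calcium as separate stocks to prevent browning and precipitation.
3. Filter-sterilise urea, acidified trace metals, biotin (0.2 mg/L final) and freshly prepared protocatechuate (30 mg/L final).
4. Add the stocks after cooling, with metals and protocatechuate last. Connect the ammonia, which must not be autoclaved, and acid for any early pH rise from urea, then adjust pH.
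5. Check pH offline, calibrate DO at 30 °C, and inoculate to OD 1 from a defined-medium preculture.

Before adoption, hold uninoculated medium for 48 hours to check sterility and precipitation. Then run the wild type in triplicate under both oxygen regimes, looking for aerobic growth near 0.4 per hour, reproducible yields, residual ammonium and phosphate, and carbon recovery within about 10%. Biomass should scale roughly from 40 to 80 g/L glucose. If it does not, check oxygen supply, then spike nutrients individually.

Finally, test the most impaired mutant. Urea's benefit may vary by strain, so also run any Δldh strain and its parent with and without it under oxygen limitation. Give any required supplement, such as acetate for aceE deletions, to every strain compared.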